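A biochemist would naturally assume that if a kinase breaks up a protein complex, capturing one subunit will bring down less of its partner. But when the kinase holds only one complex in a hundred, the untouched majority swamps the loss. Capturing the kinase itself brings the affected few into view.

Neurophysiologists meet something similar when alternating current makes a neuron fire at two opposite points in each cycle. The standard score sets the two bursts against each other, and a tightly driven cell seems indifferent. In both cases, a summary erases what its parts would show.

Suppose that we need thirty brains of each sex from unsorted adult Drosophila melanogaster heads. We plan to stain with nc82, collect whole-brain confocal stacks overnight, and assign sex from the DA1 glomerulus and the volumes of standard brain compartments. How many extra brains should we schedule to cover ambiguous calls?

Each compartment is also a summary, and can bury a local difference. Here the affected few are strips of protocerebrum, about 40% larger in males, that cut across compartment borders. Their unchanged surroundings dilute them, as the untouched complexes do, so no arithmetic for undoing cancellation is needed. Missing them, we would budget for ambiguity that we could avoid.

Computer alignment revealed these regions, but they are visible in raw slices and give a stronger signal than DA1. Using brains of known sex, learn the arch above the central complex, the ring around the mushroom body peduncle and their lateral junction. Inspect these first, then the pars intercerebralis. Expect nearly 100% accuracy in good preparations, confirm it blind, and schedule extras mainly for damage and an uneven sex ratio.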